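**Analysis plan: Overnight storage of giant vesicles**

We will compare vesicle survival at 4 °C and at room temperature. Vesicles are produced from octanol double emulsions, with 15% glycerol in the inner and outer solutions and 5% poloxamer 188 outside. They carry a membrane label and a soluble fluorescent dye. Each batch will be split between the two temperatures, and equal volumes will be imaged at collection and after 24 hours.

A hasty count of every round object would mistake oil droplets for surviving vesicles. We will count only labeled membranes enclosing dye, divide the 24-hour count by the initial count, and compare temperatures within batches.

Production will keep the standard 5% poloxamer. Rupture during oil separation, which would justify trying 0.1% w/v, is a concern for glycerol-free preparations, and even then varies unaccountably between laboratories. Both our solutions contain glycerol, so no reformulation is planned. The collection images will provide our routine check that fresh vesicles retain dye.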